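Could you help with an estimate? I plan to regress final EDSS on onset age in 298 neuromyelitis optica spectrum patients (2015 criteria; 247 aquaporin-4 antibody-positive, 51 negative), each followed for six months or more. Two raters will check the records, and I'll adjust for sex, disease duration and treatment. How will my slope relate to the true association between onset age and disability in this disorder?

Let's start with what could pull our slope away from the true one. The 51 antibody-negative patients may include people with different diseases, such as MOG antibody disease, but they are only 17% of the sample. If they had no age effect at all and a similar spread of ages, our slope would be about 83% of the antibody-positive slope. Could pooling create a slope instead? Suppose, roughly, that they are five years younger and one EDSS point better, with an overall age standard deviation of 15 years. We get 0.17 × 0.83 × 5 × 1 divided by 225, or about 0.03 points per decade. That is small beside a clinically meaningful slope of, say, 0.3 to 0.5.

Next we consider error in onset age, which would flatten the line. Onset is usually a distinct, datable attack, and two raters are checking the records. Even a two-year error against that 15-year spread costs us only about 2%. Random error in EDSS mainly widens the interval.

Finally, the six-month minimum could exclude older patients who died early, which would also flatten the slope. We would need to lose a substantial number for that to matter, and deaths so early are uncommon.

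So we should expect our slope to be a reasonable estimate of the true adjusted association in patients like these, probably positive and with no large built-in bias. If the residual EDSS standard deviation is about two points, the 95% interval will be roughly ±0.15 points per decade, which probably exceeds these biases. We should describe it as the EDSS difference per decade of later onset at the same sex, duration and treatment, which includes any contribution from being older at assessment. Refitting in the 247 antibody-positive patients should give a similar answer.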